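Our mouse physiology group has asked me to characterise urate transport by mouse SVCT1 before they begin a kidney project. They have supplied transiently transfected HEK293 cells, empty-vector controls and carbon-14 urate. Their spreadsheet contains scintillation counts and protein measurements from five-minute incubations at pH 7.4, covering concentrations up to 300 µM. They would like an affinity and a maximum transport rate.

Counts like these arise when labelled urate enters cells through both SVCT1 and background routes. Well below Km, the transporter's share rises almost in proportion to concentration, so the spreadsheet mainly tells me Vmax/Km. Separating the two takes more urate than neutral buffer readily holds.

At pH 10 I can work with 1.5 mM. On paper that looks costly, since about half the urate becomes dianion and the cells face alkaline stress. But that reasoning assumes uptake tracks the bulk monoanion and peaks at neutrality. For mouse SVCT1 over five minutes, I should expect roughly 100% of neutral uptake. The reason is unknown, and it needn't mean that the dianion is carried. Replication is thin enough to hide modest changes, so my plan includes a check.

1. I'll prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10. The alkaline one gets 20 mM CAPS, which would barely buffer the neutral one.
2. I'll run a time course to confirm that five minutes is in the linear range, and check cell integrity.
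3. I'll measure 10 µM labelled urate uptake in SVCT1 and vector cells at each pH.
4. I'll calculate clearance as cellular counts per milligram per minute divided by counts per microlitre of medium, then subtract the matching vector value.
5. I'll estimate the alkaline-to-neutral ratio and its confidence interval. A substantial change means staying at pH 7.4 and reporting clearance over the soluble range.
6. With a ratio near one and intact cells, I'll run concentrations up to 1.5 mM at pH 10.
7. I'll multiply net clearance by concentration and fit v = Vmax × S/(Km + S), flagging Km as poorly constrained if it approaches my highest dose.

The group will get constants labelled pH 10, because equal tracer uptake could conceal parallel shifts in both. I'll cross-check affinity through urate inhibition of ascorbate uptake at pH 7.4, where their physiological experiments should also stay.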